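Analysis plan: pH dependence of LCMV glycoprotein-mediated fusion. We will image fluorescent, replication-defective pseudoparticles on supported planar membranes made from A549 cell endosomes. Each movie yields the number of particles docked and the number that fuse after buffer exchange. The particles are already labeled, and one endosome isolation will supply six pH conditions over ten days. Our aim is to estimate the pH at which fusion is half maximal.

Eligible material. Only endosomes held at 4 °C and used within two weeks will enter the analysis. The preparer will be told beforehand not to freeze them. Although aliquoting at −80 °C is customary, thawed endosomes can assemble into irregular membranes that bind particles normally without supporting fusion. We could misread that as insufficient acidification, and no later control would restore the material.

Quality checks. We will record membrane smoothness and fusion efficiency, defined as fused divided by docked particles, at a strongly triggering reference pH on the first day and in every session. Docking alone will never qualify a membrane. If reference fusion collapses, we will inspect the membrane and its storage history.

Estimation. Each efficiency will be divided by that day's reference efficiency before fitting against pH. Biological replicates will use new isolations.

Allowance for aging. We will budget for losing roughly a quarter of fusion permissiveness, which requires about one-third more docked particles. This expectation rests on limited evidence with Lassa pseudovirions, so our daily reference will determine actual counts, and no fixed correction will be applied.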